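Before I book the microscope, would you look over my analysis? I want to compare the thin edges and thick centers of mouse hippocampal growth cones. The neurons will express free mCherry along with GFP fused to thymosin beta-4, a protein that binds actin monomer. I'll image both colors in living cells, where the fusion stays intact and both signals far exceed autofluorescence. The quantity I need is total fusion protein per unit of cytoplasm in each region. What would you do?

Most people would first divide GFP by mCherry to cancel thickness, and here that is right.

Trouble arises when an applied stain is read as soluble monomer. In cultured Aplysia growth cones, staining with the monomer probe DNase I survives live detergent extraction more in the center than at the edge, and division cannot remove that residual. Your fluorescence comes from the fusion itself, and every molecule counts, whether bound or free.

Subtract each channel's background, divide mean GFP by mean mCherry in each region, and report edge relative to center for every cone.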